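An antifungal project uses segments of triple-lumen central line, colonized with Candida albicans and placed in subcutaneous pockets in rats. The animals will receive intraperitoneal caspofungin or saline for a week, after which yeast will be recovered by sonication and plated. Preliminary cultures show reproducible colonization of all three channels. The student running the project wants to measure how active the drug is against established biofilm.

1. Segments are usually implanted whole, so why might that understate activity?

The channels carry no flow and become blocked by tissue and immune cells. Yeast inside may escape treatment but still be counted.

2. What should the student do instead?

She should open all three channels lengthwise before inoculation, then implant the pieces open side down against tissue in both groups.

3. How can she tell whether it matters for caspofungin?

The benefit is uncertain, so she should compare log reductions from saline controls for whole and opened segments.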